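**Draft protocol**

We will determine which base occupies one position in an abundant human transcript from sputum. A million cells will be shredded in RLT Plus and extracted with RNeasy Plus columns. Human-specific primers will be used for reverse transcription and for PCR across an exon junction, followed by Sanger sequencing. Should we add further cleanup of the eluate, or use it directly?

**Comments**

This extraction treats tough and fragile cells alike, and contents that stay enclosed can evade removal. In sputum, bacteria probably survive lysis, and their DNA ends up in the RNA. It inflates absorbance and so undermines measured inputs, which is why expression assays call for vortexing with small ceramic beads before the eliminator column.

That DNA may well be present here too. But you are reading a sequence, and no conclusion rests on an amount. Bacterial DNA cannot change a base in a human transcript, and an abundant target tolerates reduced input. Further cleanup would cost material without changing the answer.

1. Extract as drafted, without beads or DNase.
2. Reverse transcribe the eluate directly and amplify.
3. Sequence the product and read the base.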